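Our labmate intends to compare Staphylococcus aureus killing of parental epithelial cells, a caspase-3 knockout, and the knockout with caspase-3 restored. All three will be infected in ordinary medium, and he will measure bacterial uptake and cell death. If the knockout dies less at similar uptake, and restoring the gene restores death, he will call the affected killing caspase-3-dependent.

That conclusion would be sound. The wording is unsafe when it rests on rescue by Z-VAD-fmk, which inhibits purified staphopain A, a death-hastening S. aureus protease, as well as caspases. His evidence would come entirely from changing a host gene. Reduced death in the knockout would show that the caspase is needed, and restoration would guard against a peculiarity of the clone. No assay of the bacterial enzyme is called for. He should confirm expression by immunoblot, run independent infections, and write "caspase-3-dependent" if the predicted pattern holds.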